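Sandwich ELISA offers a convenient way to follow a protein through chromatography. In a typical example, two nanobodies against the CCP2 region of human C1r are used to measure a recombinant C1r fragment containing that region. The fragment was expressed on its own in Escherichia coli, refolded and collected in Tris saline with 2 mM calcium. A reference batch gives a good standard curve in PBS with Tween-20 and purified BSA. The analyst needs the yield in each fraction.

The ordinary diluent is appropriate. Such nanobodies can miss C1r in serum, where calcium-dependent assembly with C1q and C1s probably buries their epitopes, and 5 mM EDTA is then used to free it. This fragment was made alone in bacteria, so neither partner is present and calcium cannot cause C1 to form. No chelator is needed.

Dilute the fractions and reference in the usual buffer, run the plate, and interpolate readings that fall within the curve. Multiply each by its dilution factor and fraction volume to obtain the yield.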